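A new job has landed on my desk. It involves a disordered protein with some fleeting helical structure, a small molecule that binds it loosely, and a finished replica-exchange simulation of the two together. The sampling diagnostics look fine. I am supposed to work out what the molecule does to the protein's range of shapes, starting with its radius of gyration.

Before anything else, I need the protein simulated by itself, with equivalent force field, box, temperatures and run time. Borrowing the moments when the molecule has drifted away could overstate the free radius by something like 1 Å, good diagnostics notwithstanding, and invent a collapse. That isn't known to be universal, so I'll compare those moments with the new run.

My answer will be the bound radius minus the protein-only radius, with combined blocking uncertainty. Even if it's zero, I'll plot size against helix content for both ensembles, since compact, helical structures may still have gained weight.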